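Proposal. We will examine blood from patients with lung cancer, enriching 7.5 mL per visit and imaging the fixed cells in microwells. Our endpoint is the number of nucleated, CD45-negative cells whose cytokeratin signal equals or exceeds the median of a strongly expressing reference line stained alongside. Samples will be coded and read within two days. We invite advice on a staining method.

Review. Patient cells will vary in how much marker they carry, and a test strength that suits the richest can leave the poorest looking blank. Similarly, a pressure gradient that quiets short rat lymph vessels rarely affects long ones, probably because their walls feel too little shear. With directly labelled cytokeratin antibodies, about nine in ten weakly expressing tumour cells can vanish, which is why total counts call for indirect staining.

Such cells may well go unseen here. To bias the endpoint, however, they would have to qualify for it, and they fall far below the reference median by either method.

I recommend the usual one-step cocktail of direct cytokeratin conjugates, with CD45 and DAPI. Image patient and reference cells at the same exposure, and report the count as defined.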